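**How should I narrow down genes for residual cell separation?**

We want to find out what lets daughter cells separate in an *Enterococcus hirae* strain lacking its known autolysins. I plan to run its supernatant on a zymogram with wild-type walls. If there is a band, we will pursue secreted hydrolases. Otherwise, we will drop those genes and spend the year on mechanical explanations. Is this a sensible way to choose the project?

**Best answer**

A zymogram band forms when a protein refolds after electrophoresis and breaks down enough embedded wall to leave a visible clearing. An empty lane therefore reflects the substrate and conditions as well as the sample, and cannot justify dropping those genes.

There is a concrete precedent in *E. faecalis* JH2-2. Its hydrolase AtlE is invisible on parental walls but detectable on autoclaved cells of a mutant with low cross-linking. Perhaps fewer cuts are needed there, or perhaps the cell preparation and long renaturation suffice. Whether *E. hirae* hides an enzyme in this way is something to check, as follows.

1. Obtain a poorly cross-linked mutant, preferably in your own background, together with its parent. The JH2-2 version lacks *ponA*, *pbpF* and *pbpZ*. A borrowed substrate may work, but a mismatch makes blanks even less informative.
2. Collect both cultures around OD600 0.3 and autoclave the cells.
3. Leave half of each unstripped, treat the remainder with 1 M HCl, and wash. Stripping improves digestion by certain hydrolases and wipes out digestion by AtlE. That knowledge comes from suspensions, so cover both possibilities in your gels.
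4. Embed equal amounts of each preparation in its own gel.
5. Run 20 µL of overnight supernatant on all four, alongside a known hydrolase and a medium blank.
6. Allow 72 hours of renaturation at 37°C in 25 mM Tris-HCl, pH 7.5, plus 0.1% Triton.

If a band appears equally on both strains, autoclaved parental cells will serve from then on. If it is consistently clearer on the mutant, use the mutant, though this does not establish why it helps. Identify the gene through deletion and complementation, then examine chain length to test its role in separation.

If nothing appears, move to digestion in suspension and keep the hydrolase genes on your candidate list.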